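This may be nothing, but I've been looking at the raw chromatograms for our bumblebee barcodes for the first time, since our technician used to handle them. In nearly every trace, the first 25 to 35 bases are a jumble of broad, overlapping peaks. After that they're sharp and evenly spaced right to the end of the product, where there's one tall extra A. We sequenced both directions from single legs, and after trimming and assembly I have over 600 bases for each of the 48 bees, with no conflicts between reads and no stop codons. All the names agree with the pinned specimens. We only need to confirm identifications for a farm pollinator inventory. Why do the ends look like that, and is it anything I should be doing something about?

Nothing is wrong. Both features are normal in Sanger traces of PCR products, and your trimming has already dealt with them.

1. The jumble at the start appears because the shortest sequencing fragments separate poorly in the capillary, and their movement is disproportionately affected by the attached dyes. Losing the first 25 to 35 bases is routine, and the read from the opposite direction covers that stretch.
2. The tall final A comes from Taq polymerase, which tends to add an extra A when it reaches the end of its template. It shows that the read ran the full length of the product. It lies beyond the primer site, so it disappears when you trim off the primers.

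If you haven't already, check that your trimming removed the primer sequences, since those bases come from the primers and may differ from the bee's own. With the standard barcode primers, that leaves up to 658 bases.

With over 600 bases per bee, agreement between strands, no stop codons and names matching the pinned specimens, you have ample confirmation for a farm inventory, and nothing needs resequencing. Save the raw traces under the specimen numbers, note the database and search date, and go ahead with reporting all 48 identifications.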